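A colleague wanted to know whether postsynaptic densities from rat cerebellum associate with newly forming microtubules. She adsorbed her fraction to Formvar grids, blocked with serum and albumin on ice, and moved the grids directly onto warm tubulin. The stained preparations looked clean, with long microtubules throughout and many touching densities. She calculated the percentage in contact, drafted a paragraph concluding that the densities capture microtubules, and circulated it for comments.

The experiment needs repeating with an additional block at 37°C. Film blocked only on ice can hold many microtubules without any sample, so chance overlaps may have raised her percentage. Warming possibly exposes fresh sites, and prewarming in buffer would leave those open. I recommend this sequence.

1. Adsorb the densities on ice for 10–15 minutes.
2. Block for 10 minutes on ice in 10% normal goat serum in 20 mM Tris-buffered saline, pH 7.5, with 1:100 protease inhibitor cocktail.
3. Follow with 5% bovine serum albumin in that saline for 3 minutes on ice.
4. Rinse in cold 80 mM PIPES, pH 6.9, 2 mM MgCl₂, 0.5 mM EGTA.
5. **Block again for 15 minutes at 37°C in 10% goat serum with the inhibitors.** Rinse briefly.
6. Float on cold tubulin rich in microtubule-associated proteins (2 mg/mL, with 1 mM GTP and 5% glycerol), and transfer to a humid chamber at 37°C.
7. At about 5 minutes, before the field becomes crowded, fix in 1% glutaradehyde for 5 minutes at room temperature. Rinse and negatively stain.

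The case for step 5 is mainly qualitative, so she should measure its effect before scoring. This means counting microtubules in random fields of sample-free grids left unblocked, blocked cold, or blocked at both temperatures. The first verifies polymerization. Unless the third is nearly bare, she should extend the warm block and test again.

Some background will persist, so the densities must be compared with similarly sized latex beads blocked the same way. She should also image tubulin alone, whose mesh-like particles can resemble densities, and choose a counting cutoff from their sizes, starting near 200 nm. Densities incubated with GTP alone will show whether it damages them.

Finally, contact above the bead level would justify the word "associate." It cannot establish capture, because nucleation could look the same.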